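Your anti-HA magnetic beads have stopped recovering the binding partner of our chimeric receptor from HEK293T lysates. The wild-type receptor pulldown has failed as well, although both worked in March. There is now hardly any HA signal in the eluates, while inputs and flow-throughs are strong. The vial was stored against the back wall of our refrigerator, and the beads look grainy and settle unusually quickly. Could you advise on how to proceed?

The beads have most likely frozen against the back wall of the refrigerator, and I would replace the vial. Freezing aggregates magnetic beads and can damage the coupled antibody, which fits the graininess and rapid settling. Strong HA signal in the input and flow-through shows that the receptors are expressed but are not being captured, so the missing partner says nothing yet about your chimera.

To confirm this, split one fresh wild-type lysate between the old beads and a new or known good vial:

- Use about 25 µL of slurry per 0.5 to 1 mg of protein, in your March lysis buffer with protease inhibitors.
- Rotate for 1 to 2 hours at 4 °C, wash three times, and elute in SDS sample buffer.
- Blot equal fractions of input and flow-through alongside the eluates, probing for HA and the partner.

If only the new beads recover HA, discard the old ones, since vortexing or sonication will not reliably restore them. Then repeat the chimera pulldown with wild-type and untagged controls.

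If the new beads do not solve it, the blot will tell you where to look:

- If HA stays in the flow-through, remake the buffer, checking that the pH is near 7.4 and that no DTT or SDS has crept in, as these can impair the antibody. An unrelated HA-tagged protein makes a useful positive control.
- If HA is recovered without the partner, compare the detergent and washes with those used in March. About 150 mM NaCl and 0.5% NP-40 is a reasonable starting point.

While waiting for a replacement, you can use 2 to 4 µg of an IP-grade anti-HA antibody with protein A/G beads, provided those were stored elsewhere.

Keep the new vial upright at 2 to 8 °C, toward the front of a middle shelf. Leave a min/max thermometer at the old spot for a few days, and check any other reagents kept there.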